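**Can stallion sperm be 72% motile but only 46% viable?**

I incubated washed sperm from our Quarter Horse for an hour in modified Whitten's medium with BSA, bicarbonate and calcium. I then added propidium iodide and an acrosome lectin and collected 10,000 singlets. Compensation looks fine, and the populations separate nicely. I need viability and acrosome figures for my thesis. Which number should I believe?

Believe the motility. Swimming sperm stick together in that medium, and your singlet gate throws them away. The remainder is enriched for dead cells, which also inflates your total reacted figure.

Repeat with a fixable amine-reactive viability dye for 30 minutes, followed by 2% paraformaldehyde. Wash, break up the clumps with 1% Triton X-100 and then Accumax, and add FITC-PSA, scoring dim cells as reacted. Keep that order, since dispersal injures living membranes. If viability still trails motility by much more than four points, look for leftover clumps on a slide.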